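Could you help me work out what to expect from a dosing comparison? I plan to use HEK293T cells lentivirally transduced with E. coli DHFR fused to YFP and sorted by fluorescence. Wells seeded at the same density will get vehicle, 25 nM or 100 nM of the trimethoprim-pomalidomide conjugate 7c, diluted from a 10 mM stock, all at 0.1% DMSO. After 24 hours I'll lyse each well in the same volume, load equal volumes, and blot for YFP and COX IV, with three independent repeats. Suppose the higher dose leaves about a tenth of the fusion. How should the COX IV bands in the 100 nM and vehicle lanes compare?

Because you're loading equal volumes, the COX IV band reflects how much cell material each well holds at harvest, along with the COX IV content of those cells. Seeding density, DMSO and lysis volume are matched, so the main question is whether 7c changes growth or survival over 24 hours.

HEK293T cells double roughly once a day, so even complete arrest from the moment of dosing would only about halve the band. A clearly visible drop of a quarter or so would need substantial growth inhibition or cell loss, and neither half of the molecule is likely to cause that at 100 nM. Trimethoprim binds bacterial DHFR thousands of times more tightly than the human enzyme, so folate metabolism should be unaffected. Pomalidomide is toxic mainly to cells that depend on its neosubstrates, such as myeloma cells relying on IKZF1 and IKZF3, and HEK293T cells have no such dependence. Some cereblon-recruiting conjugates do degrade the essential protein GSPT1, but nothing here suggests that, and it would have to be extensive at this low dose to matter.

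You might also wonder whether destroying the fusion could itself lower COX IV. The fusion is a dispensable reporter, the cells keep their own DHFR, and you selected them by fluorescence, so they have no reason to depend on it. Clearing it should be a small load on the proteasome. COX IV is a long-lived protein of the inner mitochondrial membrane with no association with the fusion, so it shouldn't be degraded alongside it.

You should therefore expect COX IV bands of about equal intensity in the 100 nM and vehicle lanes, within ordinary blot scatter of roughly 10–20%, and the same at 25 nM. The YFP band falling to a tenth against that steady background would indicate about 90% depletion of the fusion, with or without normalisation.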